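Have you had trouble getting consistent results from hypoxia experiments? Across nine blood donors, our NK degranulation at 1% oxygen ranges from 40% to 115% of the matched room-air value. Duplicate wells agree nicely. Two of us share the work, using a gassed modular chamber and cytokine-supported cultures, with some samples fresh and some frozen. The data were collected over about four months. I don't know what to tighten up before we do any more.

Yes, this is a common problem. My first suspects are the mix of fresh and frozen cells and differences in oxygen exposure between runs. Duplicates share both, so their agreement mainly vouches for your pipetting. Real donor variation is also plausible.

Before using more cells, plot the raw CD107a percentages for both conditions by fresh or frozen status, operator, date and days in culture. Nine donors will only give hints, but check whether weak room-air responses are producing the extreme ratios.

I would then use only frozen cells, rested overnight, with fixed density, medium volume and timing. If you culture whole PBMCs in low-dose IL-15 and challenge with K562, try day 3, because the CD107a gap can close by day 7. Enriched NK cells may show little gap on either day, so don't pool the two preparations. Use one cytokine lot and dose, since strong IL-2 or IL-15 support can mask suppression, and keep targets in log phase at a fixed ratio.

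Agree on one chamber routine, such as 20 L/min for five minutes, repeated after an hour to clear oxygen released by the plastic and medium. Include a dish of water, and put an oxygen logger inside to catch leaks. Add targets in pre-equilibrated medium and regas promptly, because cells reoxygenate during handling.

Finally, have both of you test the same three donors on two separate days, including a high and a low responder if available. If donors keep their ranking, the spread is probably biological and you need more donors. If results follow operator or day, fix the handling. Include one banked reference donor in every future run.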